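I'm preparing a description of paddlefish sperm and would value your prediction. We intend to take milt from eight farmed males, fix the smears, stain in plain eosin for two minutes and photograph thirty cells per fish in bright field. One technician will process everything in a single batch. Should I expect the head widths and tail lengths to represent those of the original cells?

You are relying on one staining step to reveal a very thin structure while leaving a thicker one unchanged. Those demands can conflict, because an exposure long enough for contrast may also distort the cell. Processing everything together makes such distortion consistent without removing it.

I would therefore suspect overestimated head widths, and possibly short tail readings wherever the tips are too faint to trace. I can't promise either in paddlefish, or put a size on the error.

My grounds come from a relative, the Russian sturgeon. Its sperm heads swell after two minutes in eosin, while five seconds gives poor outlines. Diff-Quik swells them too, even after fixation, and no tested timing delivers an unswollen head with a clear tail. Nobody has established why. Spermac shows both, with dimensions near those from electron microscopy.

Pilot it on a few paddlefish smears: 5 minutes in its fixative, 15 minutes drying at 37 °C, then 1 minute in each of A, B and C, with tap-water washes. Adopt it if tails are traceable to their tips and heads match unstained cells from the same milt.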